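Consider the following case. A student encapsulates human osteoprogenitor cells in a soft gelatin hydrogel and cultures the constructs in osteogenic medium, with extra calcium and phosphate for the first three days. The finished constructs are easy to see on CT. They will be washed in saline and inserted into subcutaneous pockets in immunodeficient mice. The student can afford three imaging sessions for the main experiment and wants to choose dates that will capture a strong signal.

Nothing osteoinductive, such as BMP-2, goes in with these constructs, and that omission determines the schedule.

Question 1: When should the three sessions take place?

They belong at about weeks 1, 2 and 3, with tissue collected by week 3. Waiting for a stronger signal can backfire, because unsupported mineral may be resorbed after around five weeks. The calcium and phosphate treatment improves early visibility but does not ensure persistence.

Question 2: What should change if the target must last three months?

The student should add BMP-2 at implantation, which promotes lasting bone. Host cells may then contribute mineral, so its origin needs checking if that matters.

Question 3: How can the student verify the dates?

The evidence is slim, so a small pilot should be imaged weekly through week 5 with a constant threshold and a hydroxyapatite phantom. Retention equals mineralized volume times mean mineral density, divided by that product at baseline. The endpoint should precede any substantial fall. This window does not apply to bone defects, dense ceramics or constructs that release growth factors.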